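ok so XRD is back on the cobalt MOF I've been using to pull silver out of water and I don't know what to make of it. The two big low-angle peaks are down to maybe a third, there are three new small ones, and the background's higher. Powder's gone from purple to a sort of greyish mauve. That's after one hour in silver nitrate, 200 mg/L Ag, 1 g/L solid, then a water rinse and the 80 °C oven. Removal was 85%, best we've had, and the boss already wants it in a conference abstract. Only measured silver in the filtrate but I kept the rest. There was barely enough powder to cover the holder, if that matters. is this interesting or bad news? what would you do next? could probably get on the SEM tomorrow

It's probably bad news for the framework, though the silver removal may well be real. Weaker peaks, new reflections and greying suggest that silver is displacing cobalt and forming a silver-linker phase or metallic particles. Damage from water or oven drying comes next. A thin sample can weaken peaks and raise the background, and silver in intact pores can weaken low-angle peaks, so collapse isn't proven.

I'd work in this order:

1. Measure cobalt in the saved filtrate, which is your quickest test. Your uptake is 170 mg/g, so exchanging two silver ions per cobalt would release about 46 mg/L. Tens of mg/L means substantial breakdown or exchange, while 1 or 2 suggests little dissolved.
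2. Identify the new peaks. With copper radiation, silver metal appears near 38.1, 44.3 and 64.4° 2θ, and silver chloride near 27.8, 32.2 and 46.2°. New low-angle peaks suggest another coordination phase. Scan the empty holder and an equally small amount of fresh MOF too.
3. Soak fresh MOF for an hour in silver-free water at the same pH, then rinse and dry it identically. If its pattern survives, silver is responsible. If not, try an ethanol exchange and room-temperature drying to separate oven damage from water damage.
4. Take the SEM slot and bring fresh MOF for comparison. Use backscatter and EDS, with carbon coating. Bright particles or new crystals suggest a separate silver phase, while evenly spread silver fits adsorption or exchange.
5. Repeat with about 100 mg in the dark, since light can reduce silver, alongside a solid-free control to catch precipitation. A transforming MOF can capture metal and then release some, so final removal could be below 85% as well as above. This doesn't always happen, so check dissolved silver at 10 and 30 minutes and 1, 2, 6 and 24 hours. Quote equilibrium uptake only once several late points agree.

If drying or sample size was the culprit, move on to reuse tests. If the MOF is being consumed, it could still be interesting for silver recovery, but cobalt release would count against water treatment. Tell your boss now, and keep the abstract to "85% silver removal in one hour", leaving out adsorption, capacity, stability and reusability until you know.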